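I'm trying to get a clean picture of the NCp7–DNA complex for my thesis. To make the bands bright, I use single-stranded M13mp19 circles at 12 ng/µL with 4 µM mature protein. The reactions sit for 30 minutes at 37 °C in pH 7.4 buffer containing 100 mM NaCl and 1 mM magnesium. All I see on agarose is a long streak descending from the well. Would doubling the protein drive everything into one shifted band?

Your DNA concentration, 12 ng/µL, is high for seeing individual complexes. Tripling that figure gives about 36 µM nucleotides, so you already have one protein per nine nucleotides, enough for maximal compaction. At this concentration, though, the compacted circles readily meet and fuse. Doubling the protein would encourage more of that aggregation.

Make a dilution series at your present ratio, using 12, 6, 3 and 1 ng/µL DNA with 4, 2, 1 and 0.33 µM protein, respectively. Keep the buffer and incubation unchanged, and pair each reaction with a DNA-only control. Separate them on 25 cm of 1% agarose in 0.5× TBE for 17–18 hours at 3 V/cm. Get your brightness from a sensitive stain applied after the run.

As the samples become more dilute, expect the streak to give way to a band below the free circles. That is the complex you want to photograph. NCp7 pulls the strand together so tightly that it gains speed despite carrying protein. Support the figure with atomic force microscopy to show that the particles are compact and separate.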